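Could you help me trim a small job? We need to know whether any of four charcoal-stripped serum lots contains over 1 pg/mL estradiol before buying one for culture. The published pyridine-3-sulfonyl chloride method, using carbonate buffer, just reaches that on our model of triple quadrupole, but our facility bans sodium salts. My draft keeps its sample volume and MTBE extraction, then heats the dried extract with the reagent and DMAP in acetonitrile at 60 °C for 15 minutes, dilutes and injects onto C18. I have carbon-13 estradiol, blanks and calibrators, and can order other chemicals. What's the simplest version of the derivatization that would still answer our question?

Your margin is the main constraint, because a method that only just reaches 1 pg/mL cannot afford to lose much signal. Keeping the sample volume and MTBE extraction preserves the amount of estradiol available, and stripped serum should be no harder to extract than ordinary serum. The carbon-13 standard will correct for variable recovery, but it cannot restore a peak that has disappeared into noise.

DMAP ionizes strongly and could suppress signal or linger in the source. However, it should elute well ahead of the derivative on acidic C18 and could be diverted to waste, so that alone would not make me abandon your draft.

What happens during those fifteen minutes matters more. Estradiol has both a phenol and a secondary alcohol at carbon 17. Aqueous carbonate favors reaction at the phenolate, while water destroys excess sulfonyl chloride. In dry acetonitrile, the reagent stays active and DMAP is a good catalyst for sulfonylating alcohols. The product you want could therefore form quickly and then be consumed by a second sulfonylation, leaving less at the mass you monitor. I cannot say how much would go that way, but your labeled standard would follow it, so the ratios could look respectable while the detection limit worsened. Optimizing that reaction is more work than four lots deserve.

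Changing the buffer's cation should barely affect the chemistry. Potassium is no more volatile than sodium, though, so it should stay out of the injected sample. Ammonium buffer is a poor escape because ammonia consumes the reagent.

I would drop DMAP and follow the published derivatization with potassium carbonate buffer at the same concentration and pH, then extract the derivative into MTBE, dry it and reconstitute in the published final volume. I am fairly confident this will preserve the sensitivity. Confirm that the facility accepts that cleanup, and run each lot with and without a 1 pg/mL spike, accepting a negative only when the added estradiol is clearly visible.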